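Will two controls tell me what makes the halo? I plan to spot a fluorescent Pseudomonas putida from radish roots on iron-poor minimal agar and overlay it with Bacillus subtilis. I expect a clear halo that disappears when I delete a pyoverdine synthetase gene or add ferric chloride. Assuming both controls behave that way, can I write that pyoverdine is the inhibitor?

Halos can vanish under both treatments even when pyoverdine alone does not explain them. This happens in P. putida W15Oct28, so check your isolate. Iron represses the pathway you are deleting, which means your controls are not independent.

Apply purified pyoverdine at the level your colonies produce, alone and beside the mutant, keeping the same agar and indicator. Include solvent and iron-loaded controls. Credit iron sequestration if pyoverdine alone recreates the halo and iron loading removes it. Until then, write only that inhibition requires the gene and low iron.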